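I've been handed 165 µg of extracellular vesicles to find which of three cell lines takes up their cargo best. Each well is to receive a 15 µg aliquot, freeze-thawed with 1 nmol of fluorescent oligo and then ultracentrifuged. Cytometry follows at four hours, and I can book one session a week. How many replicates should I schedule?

Before dividing up the stock, I notice that every replicate passes through the same unmeasured cleanup. If that removes the target, repetition just reproduces the loss. Seawater prefilters do this, holding back bacteria far smaller than their rating, probably within the fibres, however many samples are run.

My equivalent is the spin. All three lines could sit near background, and I'd spend weeks ranking noise. Just one ultracentrifugation of a loaded 15 µg prep can wipe out nearly all its oligo signal, most likely because the vesicles aren't recovered.

With recovery unverified, I'll load in 20 µL and add each mixture unspun, for a final 250 µL. Three lines on three days will use 135 µg, leaving 30 µg to check loading on latex beads. Each line needs its own 4 µM free-oligo well on every day, since the lines may differ in taking up naked oligo. I'll rank them on the fluorescence remaining after that subtraction.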